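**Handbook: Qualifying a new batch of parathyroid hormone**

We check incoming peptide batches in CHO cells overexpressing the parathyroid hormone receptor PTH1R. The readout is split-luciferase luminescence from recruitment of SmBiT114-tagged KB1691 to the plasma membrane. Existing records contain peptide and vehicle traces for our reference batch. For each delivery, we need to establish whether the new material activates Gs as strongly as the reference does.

KB1691 recruitment can reflect Gq/11 as well as Gs activity, and PTH1R can activate both families. Vehicle subtraction leaves both contributions in the result.

1. Suspend the cells in assay buffer with 5 µM coelenterazine-h and divide them in two, so both halves share one transfection.
2. **Give one half 1 µM YM-254890 to block Gq/11.** Give the other matched 0.1% DMSO to control for solvent.
3. Incubate 100 µL per well for 30 minutes at 37°C. Leave the inhibitor in to maintain blockade.
4. Record 5 minutes of baseline, add new peptide, reference peptide or vehicle, and record for 30 minutes to capture early and late responses.
5. Divide each trace by its baseline mean, then subtract the matching normalized vehicle mean to correct for brightness and drift.
6. Compare batches using the inhibitor-treated responses, because these represent Gs.

Support for this approach comes from other receptors in HEK293 cells, so overlay treated and untreated CHO traces. Omit the inhibitor in future only if they match.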